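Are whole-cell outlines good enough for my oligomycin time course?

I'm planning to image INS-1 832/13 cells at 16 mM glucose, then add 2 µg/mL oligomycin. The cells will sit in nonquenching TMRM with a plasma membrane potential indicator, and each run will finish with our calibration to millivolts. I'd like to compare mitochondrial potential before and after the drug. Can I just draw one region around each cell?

Yes, one region per cell is right for this experiment.

Whole-cell outlines cause trouble when INS-1E or INS-1 832/13 cells at high glucose receive oligomycin after a quenching load of rhodamine 123. That assay assumes mitochondrial fluorescence is fixed by quenching, so a darker cell is taken to mean that dye has left the cytosol. Oligomycin dims the mitochondria themselves, and the resulting drop gets misread as hyperpolarization. People using that assay need a mitochondria-free patch of nucleus to follow cytosolic dye.

You are using calibrated, nonquenching TMRM, which makes no assumption of constant mitochondrial brightness and needs no nuclear region. Your second indicator also lets the calibration account for the plasma membrane's contribution to dye uptake.

Expect no further hyperpolarization when oligomycin goes onto these cells at high glucose, so don't treat its absence as a failed recording. Outline each cell, subtract background, apply your usual calibration, and compare the millivolt values before and after the addition.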